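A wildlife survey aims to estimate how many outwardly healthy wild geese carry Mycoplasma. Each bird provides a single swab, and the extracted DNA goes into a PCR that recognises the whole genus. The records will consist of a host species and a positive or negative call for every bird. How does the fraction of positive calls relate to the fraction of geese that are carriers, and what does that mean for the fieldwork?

A quick survey using throat swabs would make common carriage look rare. A true positive requires a carrier, organisms at the spot touched, and successful recovery and amplification of their DNA. Ignoring false positives:

Positive fraction = carriage × chance a carrier has organisms at that site × chance of detecting them there.

Better laboratory work raises only the last factor. The middle one is fixed in the field, and it is small for the throat because goose mycoplasmas favour the cloaca and reproductive tract, even in healthy birds far from farms. Expect very roughly three quarters of cloacal samples to be positive, against a few percent from throats.

The single swab therefore belongs in the cloaca. Rotate a sterile synthetic tip against the lining, 1–2 cm inside the vent. Keep it cool in PCR-compatible medium, freeze it that day, and run the genus 16S PCR with an internal amplification control. Report positives over birds tested by species and site.

The evidence is limited and mostly from shot birds, so check the gap by sampling both sites where permitted.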